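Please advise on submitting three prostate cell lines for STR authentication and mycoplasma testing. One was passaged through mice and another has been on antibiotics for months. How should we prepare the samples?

Send each line as two samples, a cell pellet for STR and spent culture for mycoplasma. Start with the antibiotic-treated line, because antibiotics can suppress mycoplasma enough to give a false negative. Grow it without them for at least two weeks, and keep the other two antibiotic-free as well. Handle all three separately, with their own medium bottles.

For mycoplasma, let cultures reach 80 to 90% confluence with no medium change for 48 to 72 hours. Collect about 1 mL of medium, including some scraped cells if the provider wants them. Frozen samples usually suit PCR, but culture-based testing has its own shipping requirements.

For STR, wash 1 to 2 million cells in PBS and ship the pellet on dry ice. Spotting cells on the provider's card is easier for ambient shipping, or you can send about 20 µL of DNA at 20 to 50 ng/µL.

Declare the mouse passage and request a species test, since human STR profiling will miss mouse cells. If it is positive, deplete them with magnetic beads or return to earlier stock. Include the pre-mouse parent if available.

Compare profiles with Cellosaurus, where an 80% or better match generally supports identity. Lines such as LNCaP drift at some loci, and STR cannot reliably distinguish derivatives such as C4-2 from their parent. Freeze vials from the tested passage as your verified stock.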